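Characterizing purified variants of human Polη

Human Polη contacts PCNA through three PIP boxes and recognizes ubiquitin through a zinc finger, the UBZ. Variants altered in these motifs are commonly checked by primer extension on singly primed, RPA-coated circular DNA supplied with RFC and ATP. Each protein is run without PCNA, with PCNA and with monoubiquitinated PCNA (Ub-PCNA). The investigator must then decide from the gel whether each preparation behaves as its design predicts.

Predict each lane from the motifs that remain, allowing for extension to fall below the no-PCNA level. A loaded clamp seems to hinder access to the primer end unless PIP1 or PIP3 is present, and the UBZ cannot stimulate without a PIP box. Requiring an unchanged or partly rescued signal therefore rejects sound triple mutants.

| Motifs retained | PCNA | Ub-PCNA |
|---|---|---|
| All | Higher | Higher still |
| All PIP boxes, no UBZ | Higher | No extra gain |
| PIP1 or PIP3, with UBZ | Marginally higher | Higher |
| PIP2 with UBZ | Lower | Slightly higher |
| UBZ alone | Lower | Lower |

Obtain a clear, unsaturated no-PCNA signal and compare it with a reference to assess catalysis. Score the proportion of primers passing a set length, then divide each clamp lane by the no-PCNA lane. Include wild type to verify loading. A triple mutant passes with normal basal activity and both ratios under one.

These directions come from sparse, qualitative evidence, so establish limits with verified replicates. They may change with protein ratios or linear templates, and they do not directly predict behavior in cells.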